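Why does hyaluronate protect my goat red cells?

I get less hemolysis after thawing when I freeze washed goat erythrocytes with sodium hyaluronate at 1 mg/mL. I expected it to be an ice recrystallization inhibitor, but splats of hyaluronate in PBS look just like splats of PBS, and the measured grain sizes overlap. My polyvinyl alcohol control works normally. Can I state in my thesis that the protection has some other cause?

Most people would first repeat the PBS comparison, perhaps with more polymer. That measures intrinsic activity well, but it still leaves out the erythrocytes. Hyaluronate can look inert in buffer and yet inhibit recrystallization in a red cell suspension, so test the suspension before writing that sentence.

Set up four tubes containing PBS, hyaluronate in PBS, washed cells in PBS, and hyaluronate plus washed cells. Stay at 1 mg/mL and give both cell tubes the same hematocrit. You need the cells-only tube to tell whether cells just get in the way of the ice. Run a density series around the one you really freeze, including that value itself and 8% as a benchmark.

For each tube, let 6 μL fall about 1.5 m onto a −78 °C slide, then anneal for 20 minutes at −8 °C. Image under polarized light and average the ten biggest grains in each field to get G. Do this independently at least three times.

Now set G(hyaluronate + cells)/G(cells) beside G(hyaluronate)/G(PBS). You are looking for a first ratio convincingly under both one and the second ratio. The formal test is the polymer-by-cell interaction in a two-way ANOVA on log G.

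Back this up with sucrose sandwiches of the same groups. Bring sucrose to 60% by weight, rapidly freeze 6 μL between slides, and see whether the combination coarsens more slowly at −8 °C, imaging at two-minute intervals for 50 minutes.

If only the combination works, write that inhibition occurs with cells and may contribute to protection. If it fails at your working hematocrit too, you have much firmer grounds for looking elsewhere. The evidence for this effect is slim, and it may not extend to goats. For today, you can write, "Hyaluronate alone showed no detectable inhibition, and its activity with cells remains untested."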